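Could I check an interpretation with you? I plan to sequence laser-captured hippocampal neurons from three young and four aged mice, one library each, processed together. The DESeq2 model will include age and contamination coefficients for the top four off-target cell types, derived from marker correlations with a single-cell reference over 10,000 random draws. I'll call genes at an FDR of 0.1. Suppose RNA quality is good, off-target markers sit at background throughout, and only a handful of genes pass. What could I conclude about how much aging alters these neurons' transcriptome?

DESeq2 judges the age effect against the variation left after fitting the model. You have seven libraries and six coefficients, counting the intercept, so only one residual degree of freedom remains. Sharing dispersion information across genes helps, but can't fully rescue that. And if off-target markers are at background, those four covariates are mostly noise. With so few mice, they could easily track age by chance and inflate its standard error.

So a handful of hits would say very little about how much aging changes these neurons. I'd refit with age alone, restoring five residual degrees of freedom, keep contamination as a quality check, and see what effect sizes the confidence intervals exclude.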